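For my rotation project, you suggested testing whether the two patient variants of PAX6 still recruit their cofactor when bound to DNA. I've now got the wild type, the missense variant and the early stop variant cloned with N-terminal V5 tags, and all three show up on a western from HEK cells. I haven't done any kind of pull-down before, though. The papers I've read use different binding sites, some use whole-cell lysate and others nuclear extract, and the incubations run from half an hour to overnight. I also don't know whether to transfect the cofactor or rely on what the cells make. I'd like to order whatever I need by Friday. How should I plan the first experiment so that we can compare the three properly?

I'd use a biotinylated DNA pull-down with nuclear extracts and a transfected, FLAG-tagged cofactor, since endogenous levels may be too low. Express the cofactor separately and add the same batch to every reaction, so only PAX6 varies.

By Friday, order streptavidin magnetic beads, poly(dI-dC), protease inhibitors, MG-132, a nuclear extraction kit, the cofactor plasmid and anti-FLAG. You also need two duplexes of about 40 bp, each with one 5' biotin: the published P6CON paired-domain site and a mutated version. Recruitment can depend on the site's layout, so if your cofactor has a known element, use that instead, such as DC5 for SOX2.

Pilot this with wild type and the truncation, then run all three together:

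- Transfect one 10 cm dish per construct and extract at 48 hours. Match V5 levels by western, topping up with mock extract. Check the cytoplasmic fractions too, as the truncation may end up there.
- Load 20 to 40 pmol of duplex onto 20 µL of beads and wash.
- Add about 100 µg each of PAX6 and cofactor extracts in 500 µL of 20 mM HEPES pH 7.9, 150 mM final salt, 10% glycerol, 0.1% NP-40, 1 mM DTT, inhibitors and 5 µg poly(dI-dC). Save 5% as input.
- Rotate for two hours at 4°C, since overnight tends to add background. Wash four times, heat in sample buffer and blot for both tags.

A truncation can degrade during binding and look like a poor recruiter, and ordinary cocktails barely inhibit the proteasome. Yours may be stable, so pilot 20 µg/mL fresh MG-132 against DMSO, blotting the whole reaction, beads included, before and after binding. If it prevents a loss, add it to every extract and binding buffer. If loss persists, shorten the incubation.

Include wild type on mutated DNA, and cofactor without PAX6 on the intact site. If background is high, double the poly(dI-dC). If PAX6 binds but the cofactor doesn't, try 100 mM salt or coexpression, checking that cofactor inputs still match.

Compare cofactor recovered per bound PAX6 across three independent experiments, using a gel that retains the small truncation. Check where both mutations fall, because a damaged paired domain may prevent DNA binding altogether. You couldn't then judge recruitment on DNA, but a V5 co-IP with Benzonase would show whether the proteins still associate.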